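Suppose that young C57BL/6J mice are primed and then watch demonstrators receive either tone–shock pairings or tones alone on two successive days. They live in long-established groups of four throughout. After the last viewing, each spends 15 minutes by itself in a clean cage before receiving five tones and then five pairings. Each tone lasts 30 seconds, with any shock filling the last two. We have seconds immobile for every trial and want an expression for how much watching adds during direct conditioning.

Freezing reflects priming, observation, direct shocks and housing. Housing can lower acquisition when observers live alone from a day before observation. These mice stayed grouped apart from the standard 15-minute hold, so no isolation term is needed.

Priming and direct shocks are common to both groups, leaving observation as the systematic difference. The first paired shock follows trial 6's scoring window, so direct learning appears on trials 7–10. For each mouse, average F = 100 × preshock seconds immobile ÷ 28 across those trials. The boost is then mean F(paired) − mean F(tone-only).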